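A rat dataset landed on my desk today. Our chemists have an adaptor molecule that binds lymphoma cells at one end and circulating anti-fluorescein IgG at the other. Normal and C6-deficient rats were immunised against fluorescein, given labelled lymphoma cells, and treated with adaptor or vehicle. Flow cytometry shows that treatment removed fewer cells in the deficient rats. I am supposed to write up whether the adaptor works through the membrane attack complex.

Each rat made its own half of this drug. The adaptor needs host IgG, and animals that have always lacked an immune protein may make different antibodies. Poorer complexes could explain all of the shortfall. Equal IgG totals would not settle it, since subclasses differ in how well they recruit effectors.

I need both strains to work with the same antibody. I will prepare one pool of polyclonal IgG from immunised normal rats and give equal doses to unimmunised rats of both genotypes before cell transfer. I have no validated dose for this system, so a pilot comes first. Each genotype then gets adaptor or vehicle, with serum checks of IgG and subclasses. Controls without added IgG will show whether the pool alone removes cells.

I will calculate depletion as 1 − (treated recovery / mean recovery in matching vehicle controls) and put a confidence interval on the genotype gap. Persistence would make a direct role for C6 more plausible. Closure would mean it is dispensable under these conditions, though I would try a submaximal adaptor dose to look for a masked contribution.

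For now, I can write only that depletion is lower in the deficient strain.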